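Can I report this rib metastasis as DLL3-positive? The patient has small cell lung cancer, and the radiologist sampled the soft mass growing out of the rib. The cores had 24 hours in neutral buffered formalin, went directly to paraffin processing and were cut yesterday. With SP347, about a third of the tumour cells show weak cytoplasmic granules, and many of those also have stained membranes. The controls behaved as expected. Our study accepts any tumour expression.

Yes, report it as positive. Membrane staining with SP347 becomes suspect when tissue has spent a day or more in strong acid decalcifier, which can put outlines on negative cells. Your cores went directly from formalin to paraffin processing, so that cause is absent, even though the tumour involves a rib. Granular cytoplasmic staining is the expected pattern, and membrane staining can accompany it in routinely processed tumours. Weak expression meets your study's rule. Record the percentage, intensity and localisation as usual. There is no need for another biopsy.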